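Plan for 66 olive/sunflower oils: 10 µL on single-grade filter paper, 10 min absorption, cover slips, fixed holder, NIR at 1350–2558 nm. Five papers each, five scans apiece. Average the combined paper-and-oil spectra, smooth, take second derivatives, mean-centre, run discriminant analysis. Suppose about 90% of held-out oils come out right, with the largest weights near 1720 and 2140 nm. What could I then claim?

Each spectrum combines cellulose and oil. The paper is the same grade throughout, averaging five pieces reduces its variation, second derivatives suppress baselines and broad bands, and mean-centring removes the shared signal. Cellulose absorbs near 2100 nm, but it has no reason to differ by oil type. The 1720 nm region reflects fatty-chain C–H overtones, while 2140 nm reflects cis double bonds, as expected when comparing oleic-rich olive with linoleic-rich sunflower oil.

I could therefore claim that NIR of 10 µL on this paper distinguishes these olive and sunflower oils with about 90% held-out accuracy, with weights consistent with differences in unsaturation. I would report the test count and confidence interval alongside.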